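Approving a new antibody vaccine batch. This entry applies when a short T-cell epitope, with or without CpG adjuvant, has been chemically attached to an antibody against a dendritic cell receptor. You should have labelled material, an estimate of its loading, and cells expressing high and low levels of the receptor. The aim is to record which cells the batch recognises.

1. Stain both populations with the parent antibody, the conjugate and a similarly loaded isotype. This matters most, because peptide and CpG can each bind cells independently, which neither receptor expression nor a bare isotype reveals. Chilling does not prevent it.
2. Titrate across 0.3–120 nM and work below saturation, since coupling can shift the curve.
3. Give competitors a 15-minute head start: 100 µg/ml unlabelled antibody, 15 µM unbiotinylated peptide, or 5 µM non-stimulatory phosphorothioate oligonucleotide. Use them singly and together, because one route can hide another.
4. Report (unblocked − blocked)/(unblocked − background) from each population's median fluorescence. Signal that survives receptor blockade but yields to a cargo competitor implicates that cargo. Peptide binding is documented for just one epitope, so let this test decide.
5. Replace a binding peptide with a longer one or, preferably, fused full-length antigen. Repeat the blockade, especially after attaching CpG, which can bring stray binding back.
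6. Compare uptake and priming with the matched isotype in animals, because staining predicts function poorly.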